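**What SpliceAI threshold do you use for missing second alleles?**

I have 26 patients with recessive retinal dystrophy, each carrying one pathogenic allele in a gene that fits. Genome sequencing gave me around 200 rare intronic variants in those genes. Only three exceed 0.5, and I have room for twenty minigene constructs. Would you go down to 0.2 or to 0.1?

Either may add useful candidates, but neither will catch all branchpoint variants, since some score zero. Give those a separate route onto your plate.

Feed all 200 into BPHunter, which uses experimental and predicted branchpoint maps. Take substitutions or deletions that hit the branchpoint or the two bases upstream and score 3 or more out of 10. The strongest remove the whole motif or alter the branchpoint or −2, ideally in an intron with just one branchpoint. Don't reject a site for poor conservation.

Then look between each branchpoint and its natural acceptor for variants that create an acceptor dinucleotide, and flag them regardless of predicted strength.

Commit constructs to both sets, favoring variants in trans with the known allele. Use the remainder for SpliceAI picks such as pseudoexons, and resist sorting everything by that score afterward. Make sure the constructs can show intron retention as well as skipping.

Plenty will splice normally. How much this adds over a 0.1 cutoff is unmeasured, so record which route found each confirmed variant.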